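Dear colleague,

Around a stalk in the fruit fly's brain lies a ring of tissue that is enlarged in males. It doesn't match the traditional anatomical compartments, so measuring those mixes it with less distinctive tissue and overlooks one of the best clues to sex.

Something similar happens when adults hunt for rewards after a demonstration is hidden. A few copy every demonstrated choice, failures included, and nobody knows why. Their average with everyone else resembles mild forgetting. Both times, the chosen grouping waters down a concentrated difference.

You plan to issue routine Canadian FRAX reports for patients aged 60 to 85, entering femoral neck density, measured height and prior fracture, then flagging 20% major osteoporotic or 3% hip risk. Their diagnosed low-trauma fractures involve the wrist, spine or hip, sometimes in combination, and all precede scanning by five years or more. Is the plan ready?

Your form also puts dissimilar cases under one heading, where the exceptional ones lose their weight. "Prior fracture" is the compartment, and patients with spinal or repeated fractures are the ring, or the copiers. Their probabilities will come out too low, and some will miss a flag they need.

Please add a step before flagging, using corrections that had to be learned from patient follow-up. For two or more fractures, multiply major osteoporotic probability by 1.3 and hip probability by 1.7. For a single clinical vertebral fracture, multiply only the major probability by 1.3, and never apply that factor twice. Leave a lone hip or wrist fracture unadjusted. A patient with multiple fractures and a score of 17% then reaches 22.1%, and should be flagged.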